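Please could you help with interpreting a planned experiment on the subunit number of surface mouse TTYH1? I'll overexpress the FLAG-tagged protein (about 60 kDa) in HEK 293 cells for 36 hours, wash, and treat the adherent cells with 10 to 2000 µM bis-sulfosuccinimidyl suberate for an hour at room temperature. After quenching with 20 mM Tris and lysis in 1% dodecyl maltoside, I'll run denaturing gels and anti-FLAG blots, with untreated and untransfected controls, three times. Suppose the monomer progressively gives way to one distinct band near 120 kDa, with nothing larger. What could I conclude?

I'll follow the protein from synthesis. Some overexpressed TTYH1 stays in the endoplasmic reticulum and Golgi, while some reaches the surface. The charged cross-linker does not cross intact membranes, so it joins neighbouring extracellular lysines, and the internal pool should remain monomeric on the gel. Residual monomer therefore needn't mean free subunits at the surface. Tris then consumes the remaining reagent before lysis, so complexes cannot be newly linked in detergent, and those already linked survive both dodecyl maltoside and SDS.

The blot shows only FLAG, so I wonder whether the added mass could be an endogenous protein. That partner would have to weigh about 60 kDa, be plentiful enough to capture much of an overexpressed protein, and link to it almost exclusively. Random neighbours would give a smear or several bands. One distinct band at twice the monomer mass is much better explained by a second TTYH1.

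Could a larger assembly be left behind? A trimer or tetramer with similarly reactive interfaces should yield 180 or 240 kDa bands as the monomer is consumed. Those sizes should extract, enter a suitable gel and transfer adequately, although I'd glance at the wells. Seeing none over a 200-fold concentration range argues against such an assembly. A pair of dimers could escape if the interface between them lacked lysines within the roughly 11 Å reach of the linker, but that needs an extra assumption for which these data give no support.

I would conclude that surface mouse TTYH1 most likely forms a homodimer under these expression conditions, provided the band depends on cross-linker and is absent from untransfected cells. I'd report that no larger assembly was detected, recognising that cross-linking strictly gives a minimum subunit number. Recovering a second, differently tagged TTYH1 in the 120 kDa band after denaturing FLAG immunoprecipitation would directly confirm its composition.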